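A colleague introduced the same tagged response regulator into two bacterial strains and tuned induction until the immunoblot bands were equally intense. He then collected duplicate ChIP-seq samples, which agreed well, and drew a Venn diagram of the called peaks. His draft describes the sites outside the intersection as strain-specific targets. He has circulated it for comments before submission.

The diagram cannot yet support that description. The blot establishes equal amounts, but the proportion carrying phosphate might be about five times higher in one strain. Either outer segment could contain shared sites, because high and low phosphorylation can favor different locations.

The essential revision is to repeat both strains side by side at a clean low dose and one about fourfold higher, with replicates and untagged and uninduced controls. Stronger induction may expose faint sites in one while muddying the other. For each condition, run chilled, unboiled extract on a Phos-tag gel with a heated control, and report the shifted share of total signal.

Redraw the intersection to include sites passing uniform thresholds in each strain at either dose, and show each dose too. Replace arguments from peak totals with paired enrichments for every site, split by promoter or non-promoter location and interpreted against phosphorylation.

The evidence for this remedy is limited, and other groups' findings are inconsistent. He should check which disputed sites change when the more phosphorylated strain loses its kinase.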